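Dear student,

An effect can be large early in an experiment and nearly invisible at its end, because the system goes on clearing and replacing things while we wait. Fish-tank water shows this well. Low antibiotic doses alter its bacterial community, but soon after dosing stops it can resemble control water, possibly because water exchange carries off both drug and bacteria.

So does silenced DNA in yeast. It strongly resists an introduced polymerase for the first hours, yet prolonged exposure lets transcription through, perhaps during brief openings over successive generations. The mechanisms differ, but in each case a latecomer would conclude that little had happened.

That brings me to your plan.

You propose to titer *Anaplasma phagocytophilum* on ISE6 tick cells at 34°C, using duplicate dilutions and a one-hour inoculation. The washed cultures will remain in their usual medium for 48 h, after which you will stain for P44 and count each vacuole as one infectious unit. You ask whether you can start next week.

I would run a pilot first, since those two unobserved days leave room for the evidence to change. Your first vacuoles correspond to the shifted community or the early silencing, and bacterial release would be what erases them. I suspect an underestimate, although enough reinfection could push the count the other way.

In mammalian RF/6A cells, release begins at about 18 h, and untreated counts are about fourfold low by 26 h. There, 105 µM chloramphenicol added at 16 h preserves a single round of infection for counting at 24–26 h. Those times can't be assumed for tick cells. Transfer hourly supernatants straight onto fresh cells to find when infectious progeny first appear. If that is before your endpoint, add the drug about two hours ahead of release, provided that vacuoles are countable by then, and leave it on until fixation. If the block works, vacuoles should stay full and counts should halve with each twofold dilution.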